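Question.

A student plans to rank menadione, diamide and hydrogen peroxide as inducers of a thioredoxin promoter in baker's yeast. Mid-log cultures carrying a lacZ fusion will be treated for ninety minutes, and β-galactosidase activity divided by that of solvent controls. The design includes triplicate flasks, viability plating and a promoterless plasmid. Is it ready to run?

Model answer. The ratio assumes that treated and untreated cells turn transcription into signal equally well. Wherever an intervention can disturb its own indicator, a weak signal may conceal a full response. Some worm mutants, for unknown reasons, lack a standard stain for meiosis although their germ cells do enter it, as other markers show.

Here the indicator is an enzyme that must be made and stay active in oxidant-treated cells. Oxidants can reduce its activity in mycobacteria, probably through inactivation or poorer translation. Yeast must be checked, because a strong but damaging inducer could finish last.

The plan therefore needs changing. None of its controls detects an agent-specific loss of reporter activity. The student should rank the agents by native mRNA, measured against a stable reference. For enzyme values to count, each dose must pass two ninety-minute tests: extract from untreated LacZ-producing cells must retain its activity, and a constitutive fusion must show no fall in activity relative to lacZ mRNA. If an agent fails, lower its dose and retest, or use mRNA for all three.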